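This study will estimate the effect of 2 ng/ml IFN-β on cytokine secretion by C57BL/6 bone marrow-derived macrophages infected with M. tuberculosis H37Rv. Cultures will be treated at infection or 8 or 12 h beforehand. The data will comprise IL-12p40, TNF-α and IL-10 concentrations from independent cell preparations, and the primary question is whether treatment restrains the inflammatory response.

A pooled comparison of treated and untreated cultures would average opposing effects and could suggest that IFN-β does little. Treatment at infection reduces IL-12p40 and TNF-α, whereas an 8 or 12 h lead increases them, TNF-α less markedly. IL-10 increases regardless, and the reversal's cause remains unresolved.

We will therefore infect all wells together, sample 24 h later, and calculate log ratios against each schedule's infected vehicle control within each preparation. We will report each schedule separately, prespecifying lower IL-12p40 and TNF-α for simultaneous treatment and higher values for pretreatment.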